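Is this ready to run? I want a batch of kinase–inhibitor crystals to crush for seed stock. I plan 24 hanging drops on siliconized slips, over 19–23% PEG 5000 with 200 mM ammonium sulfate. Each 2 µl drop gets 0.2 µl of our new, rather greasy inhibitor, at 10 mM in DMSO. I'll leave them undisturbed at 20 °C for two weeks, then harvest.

Best answer: One step is untested, the transfer of a concentrated, nonpolar compound into an aqueous mixture. Solubility belongs to the compound and its surroundings together, so it can collapse when the carrier solvent is thinned out.

Your DMSO gets diluted elevenfold, while the inhibitor remains near millimolar. You could wait two weeks, have nothing to crush, and then start adjusting a PEG range that was fine.

Even a fully DMSO-soluble inhibitor can throw enough precipitate in PEG and salt to prevent crystallization. Check yours first in a drop without protein. If it precipitates heavily, change the vehicle, which can rescue growth, before trying a lower dose that may leave sites empty. A candidate is 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, which probably acts by forming micelles. Keep the compound at 10 mM and the addition at 0.2 µl. The mixture has a short track record, so run it alongside DMSO with ligand-free controls, and save one crystal for an omit map before crushing the rest.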